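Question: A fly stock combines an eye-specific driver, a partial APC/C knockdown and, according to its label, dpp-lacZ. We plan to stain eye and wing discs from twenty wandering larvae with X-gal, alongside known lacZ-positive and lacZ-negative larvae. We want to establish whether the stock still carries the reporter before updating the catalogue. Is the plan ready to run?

Model answer: A reporter is present in tissue already under strain, where a normally tolerated probe can alter development. Indeed, dpp-lacZ can aggravate partial APC/C depletion so that a furrow which would have stalled never appears.

This misleads only when the resulting phenotype is attributed to the knockdown alone. Here the question is simply whether the transgene is present. The eye discs may well lose their furrows, but that cannot remove the insertion, and the wing discs will display it regardless of events in the eye.

The plan is ready. Stain the samples together, and record the reporter as present if the wing stripe matches the positive control and is absent from the negative.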